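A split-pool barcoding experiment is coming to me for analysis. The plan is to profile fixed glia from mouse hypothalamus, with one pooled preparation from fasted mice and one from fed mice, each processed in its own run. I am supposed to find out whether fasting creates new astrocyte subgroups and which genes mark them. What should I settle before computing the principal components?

I should strike Cmss1 and Cdk8 from the variable features and leave their counts untouched. Routine exclusion lists overlook them, yet in droplet sequencing of mouse cortical glia they can rise throughout one library and skew the subgroups. Split-pool chemistry and hypothalamus are a different setting, so I will also compare both genes between runs in every cell type. Any shift would resemble a fasting response, because feeding, mice and processing all change together. I will exclude the pair now and require independently prepared replicate libraries before calling either fasting-responsive.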